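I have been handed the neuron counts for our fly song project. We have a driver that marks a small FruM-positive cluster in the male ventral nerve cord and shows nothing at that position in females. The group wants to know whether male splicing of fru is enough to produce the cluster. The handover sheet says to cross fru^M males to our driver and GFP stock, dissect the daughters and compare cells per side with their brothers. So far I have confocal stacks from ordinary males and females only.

That cross gives me fru^M/+ daughters, and I could not interpret a low count from them. In the brain's Tk-GAL4 neurons, fru^M over a wild-type allele gives incomplete specification, whereas fru^M over the fru^4-40 deficiency gives the male number. Both genotypes have one FruM-producing copy, so I cannot reason from dosage. The mechanism is unknown and the evidence comes from one cell class, which means I need a pilot in our cluster.

My first job is to put fru^4-40 into the reporter stock, recombining it with any third-chromosome transgene that must share its chromosome. I will also check that our label does not rely on fru^FLP, which is hypomorphic.

I will score fru^M/fru^4-40, fru^M/+ and ordinary females separately. Males that are +/+, +/fru^4-40 and fru^M/fru^4-40 will reveal effects of the alleles themselves. I will stain for FruM, record faint cells, compare counts by ANOVA with Tukey's test and check the projections.

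If a shortfall disappears over the deficiency, I will attribute it to the allele combination. If it remains, doublesex becomes a reasonable suspect.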